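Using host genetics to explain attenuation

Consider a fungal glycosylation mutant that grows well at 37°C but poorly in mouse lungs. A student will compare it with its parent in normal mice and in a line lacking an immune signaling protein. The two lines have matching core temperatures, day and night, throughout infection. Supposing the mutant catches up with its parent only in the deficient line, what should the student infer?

Rescue can mislead when the weakened host is also colder. Cyclophosphamide, for example, lowers mouse temperature by about 1°C, which may spare a mutant unable to tolerate the nightly approach to 38°C. Here both lines are equally warm at all hours, so cooling cannot account for a difference between them. The ordinary analysis is therefore appropriate. Calculate mean log10 parent burden minus mean log10 mutant burden for each line. Given a gap that closes in the deficient mice, the student should infer that the missing immune pathway helps control the mutant.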